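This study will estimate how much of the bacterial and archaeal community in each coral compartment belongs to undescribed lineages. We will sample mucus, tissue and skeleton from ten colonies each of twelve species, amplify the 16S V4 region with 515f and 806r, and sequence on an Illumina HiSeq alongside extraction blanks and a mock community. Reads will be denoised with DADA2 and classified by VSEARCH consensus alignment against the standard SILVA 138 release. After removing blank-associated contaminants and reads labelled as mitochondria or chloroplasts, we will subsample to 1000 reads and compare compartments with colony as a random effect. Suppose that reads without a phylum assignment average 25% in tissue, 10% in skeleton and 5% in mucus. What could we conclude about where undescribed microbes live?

An unassigned read tells you only that the classifier found no adequate match or consensus, so it is worth following what else each step collects. Stripping and lysing tissue releases abundant coral and algal DNA along with the bacteria. The 515f and 806r primers can also amplify mitochondrial small-subunit rRNA genes, which descend from bacterial ones. Your filter then removes these reads only if they have been labelled as mitochondria. Standard SILVA 138 covers animal mitochondrial diversity poorly, and coral sequences are very divergent from bacterial 16S, so many will come back unassigned and survive. The blanks and mock community contain no coral DNA and will look fine.

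This could easily account for the whole pattern. Explaining the gap between tissue and mucus takes only about 200 escaped reads per 1000, and host reads can dominate coral tissue libraries. Tissue should carry the most mitochondria, with less in skeleton and mucus, which matches your result. Subsampling preserves the bias, and a colony random effect cannot remove it. Truly undescribed bacteria, meanwhile, usually resemble known ones enough to receive a phylum name.

Reagents could also contribute DNA, especially to low-biomass samples, but your blanks address that, and common kit contaminants are well-described organisms that classify readily. They are unlikely to explain a 25% unassigned fraction.

You therefore could not conclude that tissue is richest in undescribed microbes. The likeliest reading is that it contains the most unrecognised mitochondrial DNA. Search the abundant unassigned variants against coral and other eukaryotic mitochondrial genomes, then reclassify with SILVA supplemented with diverse organelle sequences. Filter before subsampling, and check which samples still reach 1000 reads. I expect the tissue excess to shrink sharply. Assess novelty among the remaining confirmed bacteria and archaea by nearest-reference identity and phylogenetic placement, including at family and genus level.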